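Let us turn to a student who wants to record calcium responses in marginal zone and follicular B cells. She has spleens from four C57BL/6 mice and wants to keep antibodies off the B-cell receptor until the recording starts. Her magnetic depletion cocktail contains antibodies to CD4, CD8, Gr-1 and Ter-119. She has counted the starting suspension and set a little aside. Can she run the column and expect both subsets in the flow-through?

Begin by asking whether anything in the cocktail binds the wanted cells in this species. Her spleens come from mice, and mouse marginal zone B cells are CD4-negative, as are their follicular neighbors. She can keep the anti-CD4 and run the column as planned.

Why did I stop to ask? In rat spleen, most marginal zone B cells display CD4, and close to half are as bright as helper T cells. From that staining, you would predict that anti-CD4 beads could pull out half or more of the subset and leave the follicular cells behind. With rats, you would remove T cells through CD3 or the T-cell receptor. Her animals give her no reason to make that substitution.

So she follows the ordinary procedure. First, she filters the suspension and keeps it cold. She adds the cocktail at its titrated concentration, incubates, and adds the beads according to the supplier's directions. She then passes the cells through the magnetized column without overloading it and collects the unlabeled fraction together with the washes.

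Next, she counts that fraction and stains a small portion alongside the sample she saved. Within live CD19-positive cells, she calls the CD21-high, CD23-low population marginal zone and the CD21-intermediate, CD23-high population follicular. These are the usual mouse gates, and staining only a portion leaves the rest untouched.

As with any separation, she notes purity and recovery. Purity is the fraction of live output cells that are B cells. Recovery is the number of cells of a subset that came out divided by the number that went in. She should expect some handling loss, but none caused by anti-CD4 binding to her B cells.

Finally, she loads the calcium indicator, marks the two subsets, records a baseline and adds her stimulus. The standard cocktail suits her experiment.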